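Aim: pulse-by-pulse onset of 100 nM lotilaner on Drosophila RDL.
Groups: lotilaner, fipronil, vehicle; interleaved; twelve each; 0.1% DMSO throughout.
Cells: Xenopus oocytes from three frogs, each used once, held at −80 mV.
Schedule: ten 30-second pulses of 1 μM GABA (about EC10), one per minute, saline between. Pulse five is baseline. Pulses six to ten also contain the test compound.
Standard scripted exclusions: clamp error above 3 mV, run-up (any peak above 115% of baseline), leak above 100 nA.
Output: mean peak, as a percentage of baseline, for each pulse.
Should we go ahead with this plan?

A response near EC10 sits on a steep part of the GABA curve in proportional terms, so a small shift in sensitivity can move the peak by 15%. That matters because the script rejects any oocyte with a peak above 115% of baseline, and pulses six to ten are also the result being measured.

What would that rule remove? Lotilaner and fipronil are expected to inhibit RDL, so a rise might seem safely attributable to drift. Yet an oocyte drifting upward would be rejected in the vehicle group, while the same drift under a blocker would be masked and the cell retained. The groups would be selected differently, with the vehicle mean biased downward.

There is also a risk to the onset curve itself. Lotilaner acts allosterically, and eventual block does not guarantee that its earliest effect at low GABA is inhibitory. If it briefly enhanced the current, the script would discard the cells showing this most clearly, leaving a deceptively clean decline. I cannot say that enhancement occurs, but a study of onset should be able to see it.

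Does anything else need changing? Thirty seconds of washing could leave some desensitization, but the low GABA concentration limits this, and vehicle cells follow the same schedule. Matched DMSO controls for solvent effects, interleaving spreads variation over time across the groups, and using each oocyte once avoids residual block from an earlier test. Delivering compound only with GABA suits a pulse-by-pulse description, although it will not separate use dependence from slow binding. The clamp and leak limits concern recording quality and can stay.

Go ahead after one edit: apply the run-up criterion only to pulses one to five, before any compound arrives. That still screens the baseline, while every later peak from a technically sound recording counts toward the mean, whichever way it moves.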